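An electrophysiologist would expect a routine that suits HEK293 cells to suit another human line. In BeHAPe cells, however, the usual fresh medium and pipetting raise blisters that obstruct recording, probably owing to an unintended mutation.

Similarly, mouse retina is fairly tolerant of being cut into squares. In chick retina, corners tend to launch a wave that suppresses light responses, probably through minor injury. Both imported routines make capable material look incapable.

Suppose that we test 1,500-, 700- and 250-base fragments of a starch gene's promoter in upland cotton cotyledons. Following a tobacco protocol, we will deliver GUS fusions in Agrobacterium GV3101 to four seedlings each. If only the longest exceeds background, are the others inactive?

A procedure is again changing hosts, and the new host's reaction helps to determine the reading.

| Role | Recording | Cotton |
|---|---|---|
| Borrowed step | Pipetting, square cuts | GV3101 |
| False verdict | Unusable cells or tissue | Inactive fragments |

The shorter fragments may simply fall below detection. Gentleness is no remedy here, though, because GV3101 already provokes little wound response. Its poor yield is unexplained.

Repeat the series in LBA4404, which gives roughly ten times GV3101's activity and four times EHA105's in this tissue. Subtract a promoterless control in the same strain. Both LBA4404 and Silwet L-77 increase wound transcription, so check the marker GhWRKY40 against untreated seedlings. Where a deletion removes defence motifs, confirm its effect using EHA105 with 0.01% Tween 20.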